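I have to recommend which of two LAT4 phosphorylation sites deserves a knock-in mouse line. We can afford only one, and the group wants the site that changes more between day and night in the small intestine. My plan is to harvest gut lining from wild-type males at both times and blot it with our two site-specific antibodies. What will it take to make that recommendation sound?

I should make these blots from washed villi, isolated cold, with protease and phosphatase inhibitors present at collection and lysis. Scraping would be faster, but it can yield material in which LAT4 is too degraded for any phosphorylation measurement. I could end up committing a year of breeding on the strength of two unreadable bands. Villi give blots good enough to reveal daily changes, and I can use them without knowing which difference between the preparations matters.

Once the gut is opened and cleaned, everything stays at 0–4°C. Pieces of 1–2 cm get three vigorous washes in calcium- and magnesium-free PBS, followed by half an hour of slow rotation with 2 mM EDTA. I discard that liquid, invert the pieces in fresh PBS, pellet the freed villi and prepare membranes.

For each site I need (phosphorylated LAT4/actin)/(total LAT4/actin), plus knockout tissue to show that the antibodies are specific. I'll budget the extra tissue and bench time, and nominate the site with the larger reproducible day–night change in villi.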